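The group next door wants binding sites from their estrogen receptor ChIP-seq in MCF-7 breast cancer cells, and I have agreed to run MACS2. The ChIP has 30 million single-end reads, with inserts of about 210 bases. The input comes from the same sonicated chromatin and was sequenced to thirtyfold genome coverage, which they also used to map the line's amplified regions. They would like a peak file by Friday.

My one question is whether this input can describe the background. Controls cause trouble in MACS2 when they are so sparse or patchy that they underestimate the local ChIP background, letting flat noise through as peaks. That possibility is what would make me weigh a control against a run without it.

Here the input covers the genome thirty times over and comes from the same chromatin, so its local rates rest on plenty of reads. It also records the amplifications, where extra DNA copies raise ChIP coverage without any extra binding. That is information I want MACS2 to have, and I will supply it in the normal way.

I will run `macs2 callpeak -t er.bam -c input.bam -g hs -q 0.05 --nomodel --extsize 210 -n er` and remove blacklisted regions. Then I will confirm peaks near established targets such as TFF1 and GREB1, and check that estrogen response elements are enriched around the summits. If those routine checks pass, I will send the file with its peak count and settings.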